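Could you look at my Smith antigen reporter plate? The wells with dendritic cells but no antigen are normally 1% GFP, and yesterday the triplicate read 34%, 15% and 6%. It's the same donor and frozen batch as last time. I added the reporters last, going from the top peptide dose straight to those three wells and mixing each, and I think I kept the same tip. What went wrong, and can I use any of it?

You almost certainly carried peptide over on the tip. A fall from 34% to 15% to 6% is what you'd expect as a contaminated tip rinses out over successive wells. Just 1 µL from a 10 µM well into 200 µL gives 50 nM, plenty for a sensitive TCR, and mixing can also transfer loaded DCs. A problem with the cells or medium would have raised all three wells about equally.

Check that the 34% well was the first you entered. Any antigen-free or irrelevant-antigen wells with DCs that the tip never reached should still read about 1%.

What you can keep depends on where the tip went:

- Exclude all three no-antigen wells, including the 6% one, and record why. Don't subtract them as background.
- Wells filled before the tip touched peptide, or with fresh tips, are fine. The top dose should be too.
- The titration is probably usable if you worked from low to high with one peptide and one reporter line, since carryover in that direction is negligible.
- Anything filled afterward with that tip is suspect, especially low doses and whole-protein wells, where a trace of peptide could look like successful processing.

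If you have an untouched negative, or your lowest doses level off near 1%, use that as a provisional baseline. Strong responses are still informative, but I'd repeat the plate before calling weak positives, quoting an EC50 or making a figure.

For the repeat, keep the same donor and batch. Add reporters to the negatives first, work up the doses and change tips whenever they touch a well's contents. You can skip mixing, as a one-minute spin at 100 g brings the cells together. Discard any leftover reporter suspension that the tip went back into. If the negatives are still high, test reporters alone and with DCs in fresh medium to find which component has picked up peptide.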